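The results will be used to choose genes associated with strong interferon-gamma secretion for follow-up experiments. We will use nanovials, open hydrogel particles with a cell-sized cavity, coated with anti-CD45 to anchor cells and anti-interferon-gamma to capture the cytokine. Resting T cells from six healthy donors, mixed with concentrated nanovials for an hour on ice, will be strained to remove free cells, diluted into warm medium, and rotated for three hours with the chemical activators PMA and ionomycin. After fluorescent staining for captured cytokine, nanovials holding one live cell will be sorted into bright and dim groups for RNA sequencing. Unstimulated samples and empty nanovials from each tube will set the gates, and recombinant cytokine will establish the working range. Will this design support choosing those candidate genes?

Because the cavities are open, cytokine from a strong secretor could reach a neighbouring nanovial and make a weak secretor look bright. However, loading resting cells on ice allows very little secretion while the particles are crowded, and activation begins only after dilution. Cytokine is then most concentrated beside its source, while whatever escapes is mixed into a much larger volume. Empty nanovials from the same tube experience that shared background, so your gates account for it directly.

The anchoring antibody could also affect the cells, since CD45 is a phosphatase that regulates the kinases just beneath the T cell receptor. But PMA activates protein kinase C directly and ionomycin raises calcium, both downstream of that step. Bright and dim cells also share the same coating, so anchoring is unlikely to create the difference between them.

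PMA and ionomycin do change the expression of many genes besides interferon-gamma. Both sorted groups receive the same exposure, though, so the common response largely cancels, and six donors let you look for differences that recur within individuals. Memory and effector cells will probably be enriched in the bright group because they make this cytokine much more readily than naive cells. Their genes are truly associated with strong secretion, which is what you are selecting for, and whether they cause it is a question for your follow-up experiments.

Finally, the capture antibody has finite capacity, which could flatten differences among the strongest secretors. Your recombinant standard will show where that happens, and saturation at the top would still leave those cells in the bright group. Three hours is enough for responsive cells to release detectable cytokine, and sorting single live cells keeps doublets and dead cells from distorting the comparison.

Yes, I am fairly confident that this design will support choosing candidate genes associated with strong secretion under this stimulation. The controls already cover the plausible ways of misclassifying cells, so go ahead as planned.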